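Adding the α-factor pro region behind the Ost1 signal can reduce yeast secretion

When designing a yeast secretion leader, it is tempting to combine the Ost1 signal peptide with the α-factor pro region, which promotes export from the endoplasmic reticulum (ER). For monomeric superfolder GFP in wild-type Saccharomyces cerevisiae, this hybrid secretes less than Ost1 alone. Ost1 alone at least matches the complete α-factor leader, so fuse this GFP directly to Ost1 and omit the pro region. With any foreign protein, poor secretion or incomplete processing should prompt a second look at the leader.

Behind the α-factor signal peptide, the pro region does help this GFP, mainly by improving ER entry and less through export. Without it, the protein stays largely in the cytosol. Behind Ost1, the protein enters the ER either way. The likely reason is that Ost1 sends it in during translation, before folding can block entry, although Ost1 might also engage the entry channel more efficiently.

The receptor Vps10 diverts some of this GFP to the vacuole with either Ost1 design, but the hybrid loses a larger share. Why is unknown. If imaging shows the GFP in the vacuole, remove domain 1 of Vps10 (the vps10-104 allele). This raises secretion about 2.5-fold for the direct fusion and 8-fold for the hybrid. Unlike full deletion, it largely preserves sorting of the vacuolar enzyme carboxypeptidase Y.

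In Pichia pastoris, the same GFP barely accumulates in the vacuole, and both Ost1 designs beat the complete α-factor leader. Use either there.

Results differ between labs and proteins, even fluorescent ones, and sometimes the hybrid or the complete leader wins. Do not assume that either the ranking or the Vps10 benefit carries over to other proteins, very high expression or industrial cultures. Processing matters too: a direct Ost1 fusion needs neither Kex2 nor Ste13 cleavage, so it is likely to give a more uniform N-terminus and is the first thing to try when processing is incomplete.

Check your own system by expressing your protein with Ost1 alone, the hybrid and the complete α-factor leader in a few clones matched for copy number. Immunoblot medium and cells for amount and product size, and use mass spectrometry if the exact N-terminus matters. Keep the leader that gives the highest secreted yield of correctly processed protein, and try removing Vps10 domain 1 if yield stays low and imaging shows vacuolar product.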